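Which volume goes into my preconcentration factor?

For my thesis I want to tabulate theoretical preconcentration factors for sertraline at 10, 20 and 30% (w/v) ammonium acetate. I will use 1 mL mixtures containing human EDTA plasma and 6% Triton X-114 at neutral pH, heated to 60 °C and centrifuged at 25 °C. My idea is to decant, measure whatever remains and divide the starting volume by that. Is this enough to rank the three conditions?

Best answer: Your denominator must be the surfactant-rich phase alone. At 10% salt it lies under one aqueous layer, and your procedure works. At 20–30% it can have aqueous liquid both above and below it, and the lower portion survives decanting.

The volume-based factor is starting mixture volume divided by extract volume. Suppose the extract is 100 µL, giving 1,000/100 = 10. An unnoticed 50 µL underneath turns that into 1,000/150, or about 6.7, which could easily reorder your table.

Run spiked plasma at each level, count the layers and find the viscous phase before pouring. Where it sits in the middle, a sensible first attempt is to decant and then remove the bottom liquid by microsyringe before measuring. Judge that step by comparing retained volume, recovery and matrix effect against decant-only tubes and your 10% condition.

Report recovery too, since a volume ratio ignores it. Antidepressants average only about a tenth more at 20% than at 10%, and do worst at 30%. Make 10% your reference, and rank the others only once you know their volumes exclude any aqueous layer.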